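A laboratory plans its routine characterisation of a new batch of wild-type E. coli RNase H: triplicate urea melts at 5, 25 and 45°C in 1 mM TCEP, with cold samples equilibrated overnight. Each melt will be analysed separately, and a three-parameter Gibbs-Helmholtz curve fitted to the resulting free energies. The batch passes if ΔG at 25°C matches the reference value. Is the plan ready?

Slow equilibration in the cold is the obvious concern, but the overnight incubation provides for it.

A subtler one is that a prescribed model pushes anything it omits into its fitted quantities. In brain spectroscopy, for instance, omitting macromolecule signals probably inflates the estimate of the neurotransmitter GABA. Here the omission is a plateau in apparent ΔG below 15°C, which depends on one cysteine despite reductant. The 5°C point will therefore bias ΔCp low.

For this to matter, the decision must depend on the curvature, and it does not. A three-parameter curve passes through all three temperature means, so its value at 25°C is simply the measured one, wherever the cold point lies. Run the plan as written and compare that value with the reference.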